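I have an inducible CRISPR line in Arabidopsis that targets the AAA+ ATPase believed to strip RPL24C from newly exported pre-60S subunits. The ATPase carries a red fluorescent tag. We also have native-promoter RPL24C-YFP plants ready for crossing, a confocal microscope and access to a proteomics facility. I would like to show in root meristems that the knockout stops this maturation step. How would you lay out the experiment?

Most people would cross in RPL24C-YFP and look for a brighter cytosol, following the yeast and human precedent. In Arabidopsis meristems, however, this fusion starts about as bright in the cytosol as in the nucleolus, and its cytosolic signal falls when release is blocked. The microscope sums free and particle-bound protein, so the total can drop while the bound pool grows. You need a reporter that starts nearly absent from the cytosol.

1. Introduce N-terminally tagged YFP-NOG1-1. It is normally nucleolar and builds up in the cytosol when RPL24C removal fails. BUD20-YFP is a fallback with only qualitative support.
2. Examine uninduced roots. Reject any reporter whose cytosolic signal rivals its nucleolar signal.
3. Check shuttling by treating seedlings with leptomycin B at 10 µg/mL, which should hold the reporter in the nucleus.
4. Image induced and control meristems about three days after induction, using identical settings. Identify knockout cells by loss of your red tag.
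5. Subtract background from mean cytosolic intensity and score an increase over controls. Use (cytosol − background)/(nucleus − background) only as a supplement, because nuclear loss also raises it.
6. Harvest callus six days after induction, alongside controls. Isolate cytosolic 60S fractions on sucrose gradients, analyze them by mass spectrometry and normalize to total signal. A block should enrich RPL24C, NOG1-1 and BUD20 together.

Keep that last step even if the images look convincing, because other maturation defects could also strand NOG1-1. The idea that NOG1-1 and BUD20 leave after RPL24C is inferred from yeast. The plant imaging evidence is also thin and supplies no numerical cutoff, so set yours from the variation among your own control roots.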